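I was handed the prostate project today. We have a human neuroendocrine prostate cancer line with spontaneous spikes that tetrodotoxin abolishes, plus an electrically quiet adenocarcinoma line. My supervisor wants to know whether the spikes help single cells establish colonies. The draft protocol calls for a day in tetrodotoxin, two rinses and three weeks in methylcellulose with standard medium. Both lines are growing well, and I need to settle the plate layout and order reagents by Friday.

If I rush this, I could report that spikes suppress colonies when they actually encourage them. The draft leaves all three weeks of growth unblocked. Worse, a day of silence may make the cells compensate, so the rinses could release a burst of activity.

What I need most is a set of plates containing 1 µM tetrodotoxin from seeding to scoring, including every feed. I'll order enough for that. Vehicle plates and the draft's rinsed condition will go alongside, and the quiet line will get all three treatments, to which it should be indifferent.

The evidence for rebound comes from small-cell lung cancer and is indirect, so I must check it in prostate cells. I'll measure phospho-CREB as an activity marker at baseline, under block and at several times after rinsing. I'll also patch cells to confirm lasting silence and look for overshoot. I can't simply add a rest day, because the rebound's duration is unknown.

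If maintained block reduces colonies only in the spiking line, I'll conclude that firing helps, even if the rinsed plates grow best.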